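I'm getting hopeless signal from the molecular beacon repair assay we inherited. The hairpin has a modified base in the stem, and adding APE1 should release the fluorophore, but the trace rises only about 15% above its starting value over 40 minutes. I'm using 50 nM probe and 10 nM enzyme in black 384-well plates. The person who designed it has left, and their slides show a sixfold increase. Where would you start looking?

I'd first check exactly what the modification is. APE1 cuts abasic sites and analogues such as THF efficiently, but most modified bases need a glycosylase first, such as UDG for uracil or OGG1 for 8-oxoguanine. That step could easily be missing from an inherited protocol, so look at the oligo order and the slides.

Then compare buffer alone, probe alone, probe with APE1 and probe digested with DNase I, which shows your maximum signal.

If DNase gives a large rise, the probe works and incision is failing. Add any required glycosylase, make sure there is about 5 mM magnesium for abasic site cleavage, and try fresh APE1 at 37°C with 0.1 mg/ml BSA to limit losses to plastic. If the design relies on APE1 alone cutting an oxidised base, try 0.1 mM MgCl2 at pH 6.8 without EDTA alongside. APE1 can incise some of these directly, but high magnesium suppresses that activity.

If probe alone is already nearly as bright as the digest, it is unfolded or degraded. Heat it to 95°C for three minutes in buffer with 50 mM salt and snap cool. Reorder it HPLC purified if a denaturing gel shows fragments or free dye. If every well resembles buffer, check the filters, gain and probe concentration.

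Also compare your first APE1 reading with the probe-only well. On an abasic substrate, 10 nM enzyme can finish before you start reading, leaving a high, flat trace. In that case, use 0.05 to 0.5 nM and record a baseline before adding it.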